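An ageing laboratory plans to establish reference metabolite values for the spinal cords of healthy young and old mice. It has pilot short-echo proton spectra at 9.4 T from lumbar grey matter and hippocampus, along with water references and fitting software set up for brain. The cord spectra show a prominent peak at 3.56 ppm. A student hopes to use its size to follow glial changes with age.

**Question 1. What is likely to produce the peak, and why might the software mislead?**

Glycine probably produces most of it. This neurotransmitter is roughly four times as abundant, relative to creatine, in mouse lumbar grey matter as in hippocampus, whereas myo-inositol is similar in both. Their signals sit closer together than a typical cord linewidth, so peak size cannot distinguish them. Software that lacks glycine is liable to overstate myo-inositol.

**Question 2. How should the student obtain trustworthy values?**

The decisive choice is to fit both compounds from the beginning, using a sequence-matched basis and a range reaching 4.2 ppm to take in myo-inositol's 4.06 ppm signal.

She should acquire at an echo time of about 14 ms, reproduce the grey matter placement in every mouse, and drop scans with water linewidths over roughly 28 Hz. She should then repeat each fit with glycine removed. Clearly poorer residuals at 3.45–3.65 ppm in cord, but not in hippocampus, support the assignment.

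Only estimates with Cramér-Rao bounds no higher than about 15% should be retained, with the number of qualifying mice stated for each age. Myo-inositol may mostly miss this limit, in which case its age dependence remains undetermined.

Phantoms and several scans near 30 ms provide a further test, because scalar coupling suppresses myo-inositol there while glycine stays detectable. Finally, she must establish that creatine/water does not shift with age before comparing creatine ratios.

**Question 3. Would a larger peak in old mice demonstrate gliosis?**

It would not. Even in experimental autoimmune encephalomyelitis, where gliosis occurs, a rise in this lumbar peak is more plausibly glycine. That reading has limited support and may not carry over to ageing, so her own fits must identify what changed. Naming myo-inositol requires its other resonances to rise as well, and showing gliosis takes independent evidence, such as astrocyte and microglial staining.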